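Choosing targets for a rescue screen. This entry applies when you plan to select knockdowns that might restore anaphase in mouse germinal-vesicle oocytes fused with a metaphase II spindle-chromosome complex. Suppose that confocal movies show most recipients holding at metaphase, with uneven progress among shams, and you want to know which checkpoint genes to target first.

1. Establish what needs rescuing. These oocytes mostly arrest during confocal time-lapse, but the block disappears when imaging is omitted.
2. Reserve reporter-injected recipients and shams in the incubator. Filmed shams alone are inadequate, since their sensitivity to imaging may differ.
3. Score polar bodies in reserved and filmed cells together, so that ages match, and verify segregation with spreads.
4. Order knockdowns against a transfer defect only if unfilmed recipients fall short of unfilmed shams. Otherwise the screen would be chasing a failure under live imaging, so cancel it.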